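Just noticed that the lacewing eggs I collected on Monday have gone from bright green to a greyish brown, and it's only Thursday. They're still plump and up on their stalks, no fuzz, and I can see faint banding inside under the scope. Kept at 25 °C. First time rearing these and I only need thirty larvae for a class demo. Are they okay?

Yes, they sound healthy and nearly ready to hatch. Lacewing eggs normally turn greyish brown, and the banding is the larva showing through. At 25 °C they hatch about four days after laying, so expect larvae within a day or two.

Separate them today, because the larvae eat each other. Snip the stalks and put each egg in its own small, tightly lidded cup, setting up about forty if you can to cover losses. Add a pinch of flour moth eggs or a few small aphids, and replenish every day or two. Hatchlings often sit on their empty white shells for several hours, so leave them to climb down.

They're easiest to show about a week after hatching, and start spinning cocoons at around ten days.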